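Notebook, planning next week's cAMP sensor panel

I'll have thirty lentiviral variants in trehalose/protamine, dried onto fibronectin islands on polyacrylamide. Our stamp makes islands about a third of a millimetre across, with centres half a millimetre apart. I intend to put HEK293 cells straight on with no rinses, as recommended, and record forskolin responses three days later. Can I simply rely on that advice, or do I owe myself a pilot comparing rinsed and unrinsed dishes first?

What stands out is that my cells, print buffer, substrate and spacing all match the system in which the effect is known. There, rinsing before seeding or after attachment increases cross-contamination between islands. I am not extending the advice to anything new, so I can rely on it without a pilot.

I'll seed the fresh print at 40% confluence, give it 30 minutes at room temperature, and carry it to the incubator at 37 °C and 5% CO₂ in the same medium. The floaters stay, however untidy they look. Perfusing forskolin on day three is fine, but I mustn't slip to day four, when the cells form mounds that lift easily.

A few cells can still express a neighbour's sensor, so I'll drop unusually bright sub-regions, and any whose time course disagrees, before averaging an island.

Changing the cells, buffer, gel or spacing would call for a two-colour comparison. Any added rinse would have to beat unrinsed dishes from the same print run. For next week, I'll go straight to the full panel, unrinsed.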